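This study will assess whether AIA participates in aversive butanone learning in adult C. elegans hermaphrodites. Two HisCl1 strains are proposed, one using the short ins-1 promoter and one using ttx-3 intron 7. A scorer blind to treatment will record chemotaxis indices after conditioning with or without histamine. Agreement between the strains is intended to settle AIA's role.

Both proposed drivers are restricted ones that leave this learning intact under histamine, so their agreement cannot exclude AIA. The primary comparison will instead use gcy-28d::HisCl1, a broader line in which histamine nearly eliminates learning, with and without channel knockdown in AIA.

Knockdown will use sense and antisense HisCl1 plasmids under the long ins-1 promoter, injected at equal concentrations. We will map the broad line's expression and assess spread by targeting coexpressed GFP, a check that can overlook faint cells such as ASI.

Animals will receive 1 mM butanone and 10 mM histamine for 90 minutes without food, then be washed and assayed without histamine. Learning will equal the matched no-odor index minus the conditioned index. Each strain must show normal learning without histamine and normal attraction after histamine alone.

If knockdown restores learning under histamine relative to the parent line, we will conclude that AIA participates, regardless of normal learning in the two restricted strains.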